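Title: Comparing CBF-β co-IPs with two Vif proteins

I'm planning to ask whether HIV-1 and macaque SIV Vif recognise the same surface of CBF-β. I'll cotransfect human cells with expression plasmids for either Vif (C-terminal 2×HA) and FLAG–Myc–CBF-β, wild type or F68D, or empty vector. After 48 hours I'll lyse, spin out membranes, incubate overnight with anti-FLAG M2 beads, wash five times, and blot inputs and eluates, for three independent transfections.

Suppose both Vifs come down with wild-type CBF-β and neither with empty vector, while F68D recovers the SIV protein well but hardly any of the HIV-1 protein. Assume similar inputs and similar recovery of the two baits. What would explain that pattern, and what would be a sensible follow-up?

Similar inputs and bait recovery rule out poor expression or capture, and the empty-vector lanes show that neither Vif binds the beads alone. Could the double-HA tag stick to beads loaded with CBF-β? Both Vifs carry that tag, so binding through it should respond to F68D in the same way for both. Instead, tagged HIV-1 Vif barely comes down despite ample bait, so the tag cannot explain the pattern. Retained SIV Vif binding also argues against gross misfolding of the mutant.

A sensible follow-up is a reciprocal anti-HA pull-down, then a comparison of CBF-β F68A and substitutions at neighbouring surface residues. F68A would help separate loss of a hydrophobic contact from intolerance of the introduced charge, while the neighbours would show how far the two footprints overlap.

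The best explanation is that the two Vifs engage CBF-β differently. HIV-1 Vif depends strongly on the surface around F68, whereas macaque SIV Vif tolerates its disruption and relies more on other contacts, possibly within an overlapping site.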